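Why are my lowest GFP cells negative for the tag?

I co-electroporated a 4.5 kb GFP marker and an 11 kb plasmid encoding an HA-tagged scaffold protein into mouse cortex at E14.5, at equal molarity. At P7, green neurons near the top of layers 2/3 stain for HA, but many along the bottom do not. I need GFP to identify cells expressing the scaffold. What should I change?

Enlarge the GFP plasmid to about 11 kb, and run both preparations uncut to confirm similar supercoiling. Small DNA appears to travel farther into tissue, reaching older cells that settle deeper. Large DNA mainly enters cells lining the ventricle, whose later-born offspring settle superficially. That would explain your GFP-only fringe, whereas dilution would put the HA cells at the bottom. Equal molarity leaves this mobility difference intact. Penetration is inferred from expression, and deep cells are often dimmer, so check that the fringe disappears with the matched pair.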